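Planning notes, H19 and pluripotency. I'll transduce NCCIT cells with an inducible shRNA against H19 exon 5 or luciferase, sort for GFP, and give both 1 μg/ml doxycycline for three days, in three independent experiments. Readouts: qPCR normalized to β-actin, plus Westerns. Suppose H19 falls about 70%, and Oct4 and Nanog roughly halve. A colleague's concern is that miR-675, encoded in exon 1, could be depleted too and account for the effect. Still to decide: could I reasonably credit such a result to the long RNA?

If crediting the long RNA proved wrong despite clean controls, one unseen step could be loss of miR-675, which H19 qPCR does not measure. However, Drosha releases the miR-675 precursor in the nucleus, whereas shRNA-directed cleavage acts mainly on cytoplasmic transcripts that have already escaped that processing. An exon 5 hairpin cannot directly target the excised precursor or mature miRNA, and mature miRNAs commonly persist for days. To explain the result, miR-675 would have to fall substantially, and early enough for Oct4 and Nanog to halve by day three. That is possible but unlikely, and a 70% fall in H19 does not imply a similar fall in the miRNA.

The other unseen step is off-target repression by the H19 hairpin. The luciferase control accounts for doxycycline, transduction, sorting and general hairpin expression, but has a different seed sequence. An unintended target would need to disturb the pluripotency network enough to halve both factors. This is not the likeliest explanation, but a single hairpin leaves it open, and reproducing the effect with a second, non-overlapping hairpin would largely close it.

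The result could therefore reasonably be credited to the long RNA as the working interpretation, namely that H19 helps maintain Oct4 and Nanog in NCCIT cells. The colleague's concern can be answered by assaying miR-675-5p and miR-675-3p in the same samples, using an extraction that retains small RNAs and a small-RNA reference. Little change is expected. Only a substantial fall would call for a miR-675 mimic rescue to separate the two contributions.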